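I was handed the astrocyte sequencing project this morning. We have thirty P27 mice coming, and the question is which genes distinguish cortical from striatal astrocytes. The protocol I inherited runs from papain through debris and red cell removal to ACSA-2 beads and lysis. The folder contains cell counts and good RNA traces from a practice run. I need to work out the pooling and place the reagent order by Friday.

These libraries will come from whatever sticks to the beads, and ACSA-2 recognizes ATP1B2, which some oligodendroglia probably carry too. Debris removal won't clear those cells. I could end up with just 60% astrocytes and a third O4-positive cells, and any regional imbalance would look like astrocyte biology.

So I need anti-O4 beads and three MS columns per sample. I'll pool five mice per replicate and budget for ultra-low-input striatal libraries.

The order matters most. Working cold, I'll Fc-block for 10 minutes, give the datasheet dose of O4 beads 15 minutes, wash, and load the first column on the magnet. My astrocytes will be in the flow-through and three 500 µL washes. Only that fraction gets ACSA-2 beads, followed by the other two columns.

I'm hoping for about 85% astrocytes, but that figure has little behind it. I'll sort split suspensions from each region both ways, count the yield, and stain for ACSA-2, O4 and viability. Much over 5–10% O4 means titrating or depleting twice. Myelin or microglial hits will still need in situ confirmation.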